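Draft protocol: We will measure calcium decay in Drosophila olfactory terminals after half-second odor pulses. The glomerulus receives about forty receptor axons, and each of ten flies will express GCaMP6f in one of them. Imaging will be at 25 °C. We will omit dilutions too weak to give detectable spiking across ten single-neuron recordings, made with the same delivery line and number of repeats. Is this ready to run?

Comments: Using individual cells to set the lower limit for a site where many converge can discard useful stimuli. A weak shared response emerges as independent noise averages out, which is probably why imaging a fully labeled glomerulus can outperform electrodes.

That gain requires many axons to contribute light. Here only one does, so ten flies sample ten neurons, just as the electrodes do. The unlabeled axons add no indicator signal, and the spike data are a reasonable guide to your range. Proceed as drafted.

1. Record the spike dose-response curve against solvent.
2. Select the dilutions that clearly drive firing.
3. Image the labeled terminal at those dilutions, average repeats within each fly, and fit the decay.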